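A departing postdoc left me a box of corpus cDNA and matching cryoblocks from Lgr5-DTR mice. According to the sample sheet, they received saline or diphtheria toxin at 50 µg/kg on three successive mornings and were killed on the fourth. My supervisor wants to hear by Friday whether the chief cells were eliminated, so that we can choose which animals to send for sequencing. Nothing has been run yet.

The natural first move is to run Lgr5 qPCR and keep the mice with the biggest drop. But there may be no drop at all, even after excellent killing. By the fourth morning, rising Rspo3 has probably pushed the spared gland and isthmus cells to make enough Lgr5 to fill the gap. Switching to in situ hybridization would just show me their transcripts.

So I am booking the cryostat. I will stain for gastric intrinsic factor (GIF), GSII and Ki67, then score full-length glands from equivalent corpus regions, noting GIF/GSII double positives separately. Dividing each mouse's GIF+ cells per gland by the saline mean and subtracting from one gives its depletion.

My provisional bar is 80–90%, which needs piloting, and controls must retain their basal staining. I also want histology showing missing cells and more Ki67 nearby. The cDNA can tell me whether Gif fell and Rspo3 rose.

This rests on little evidence, and not every lab sees it, so I will check Lgr5 against my counts. The counts will decide what gets sequenced.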